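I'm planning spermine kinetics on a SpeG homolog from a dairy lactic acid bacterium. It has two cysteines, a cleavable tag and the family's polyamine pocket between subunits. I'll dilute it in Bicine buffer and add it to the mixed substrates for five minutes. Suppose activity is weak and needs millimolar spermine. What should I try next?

Consider that your protein has a possible control site for its substrate, and that this site stays empty until the assay begins. If filling such a site triggers a gradual rearrangement, a brief reaction can be over before the enzyme reaches full speed.

This probably helps explain why staphylococcal SpeG, started polyamine-free, can give sigmoidal spermine curves and about a thousandth of its primed efficiency. Your homolog may differ, but check before deciding that spermine is the wrong substrate.

Repeat with spermine present throughout: 4 mM in a 100 µg/mL enzyme stock, then 0.4 mM in a 40× working stock. Dilute twentyfold into twice each test concentration, counting 10 µM final carryover. Pre-incubate for progressively longer until rates plateau, and start with an equal volume of 2 mM acetyl-CoA. Run unprimed enzyme under the same final conditions, and adopt the new procedure if it raises turnover or lowers the half-saturating concentration.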